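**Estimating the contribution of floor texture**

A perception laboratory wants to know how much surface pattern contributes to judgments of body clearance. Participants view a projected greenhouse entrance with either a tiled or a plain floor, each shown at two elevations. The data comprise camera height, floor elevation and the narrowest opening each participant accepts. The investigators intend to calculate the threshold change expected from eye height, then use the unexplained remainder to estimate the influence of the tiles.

A quick subtraction could credit texture with an error in the assumed eye height. Camera height minus floor elevation presumes that viewers place eye level at the vanishing point. They may place it considerably higher or lower, and shift it upward as the floor rises. No fixed correction covers every scene.

After the clearance judgments, redisplay all four scenes in random order, keeping posture and viewing geometry unchanged and the opening at one width. Each participant adjusts a horizontal line to apparent eye level six to ten times per scene, starting equally often from above and below. Blank-screen settings reveal unrelated bias.

Convert the mean setting's screen height h above that scene's entrance base into H = hD/d, with D the simulated entrance distance and d the distance to the vertical screen. For critical width A, full scaling predicts:

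A(raised) = A(normal) × H(raised)/H(normal).

Compare departures from this prediction between tiled and plain floors within participants, with confidence intervals. Subjective scaling has limited support, so report both subjective and geometric width-to-height ratios, and check whether the texture conclusion holds under each.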